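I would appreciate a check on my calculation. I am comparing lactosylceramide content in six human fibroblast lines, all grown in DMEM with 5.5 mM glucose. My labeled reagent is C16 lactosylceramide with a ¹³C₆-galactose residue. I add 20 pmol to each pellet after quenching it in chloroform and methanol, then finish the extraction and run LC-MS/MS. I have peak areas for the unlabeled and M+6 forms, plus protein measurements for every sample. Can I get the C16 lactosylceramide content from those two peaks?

You can, using the usual internal standard calculation.

Medium and extra mass channels become a concern when live fibroblasts must build lipids from labeled galactose. In that setting, reduced glucose reportedly gives poor incorporation, and sugar nucleotide epimerization puts most labeled lactosylceramide at M+12. Your label went in as a finished lipid after solvent had stopped metabolism. It stays at M+6, and its amount does not depend on what the cells were fed.

First, check that the two peaks coelute and fall within the linear range. Run the standard alone to detect any unlabeled impurity, and run an unspiked extract to check background at M+6. Correct for either if necessary.

Next, calculate content in pmol per milligram as (unlabeled area ÷ M+6 area) × 20 pmol ÷ milligrams of protein extracted. Confirm with a calibration mixture that the two forms respond equally.

Finally, compare the lines across independent cultures, and report the values as C16 lactosylceramide content under your growth conditions. Your medium and your two transitions can stay as they are.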